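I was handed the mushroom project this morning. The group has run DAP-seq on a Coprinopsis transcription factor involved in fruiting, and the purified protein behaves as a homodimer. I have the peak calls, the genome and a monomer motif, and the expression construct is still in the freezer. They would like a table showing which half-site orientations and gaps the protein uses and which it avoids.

The "avoids" column needs the most care. I can count consensus pairs by orientation and gap against a background that preserves monomer abundance, and that will handle separated halves. But at gaps of about 0–1 bp, one subunit may read quite different bases. Even the commonest dimeric site could escape my count, probably with a mismatch allowed too. I'll mark empty tight or overlapping arrangements as unresolved.

My main job, then, is to learn whole-site matrices with neither half forced to resemble the monomer. I'll request high-throughput SELEX with long random inserts, first checking that the construct is full length, since truncation can shift spacing preferences. Each matrix will come from an enriched seed and its single-mismatch neighbors, and I'll allow several per arrangement.

What if SELEX isn't possible? A few thousand peaks undersample long motifs, so ordinary discovery may fail. I could align and orient single monomer matches, find words enriched at fixed flanking offsets, and build matrices from those subsets. That route is untested, so I'd reserve peaks for validation.

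Next I'll scan at p = 0.00001 and divide hits in peaks by hits in shuffled peaks. For any unfamiliar half, I must change its informative bases in the matrix and rescan. Unless matches drop sharply, the normal half could explain the enrichment.

I'll also score bound and unbound windows by their best match, comparing precision–recall area for monomers alone and with each dimer added. A gain supports an altered motif, though its absence won't disqualify a conventional one. Peaks with high dimer and low monomer scores deserve a look.

My table will list enriched conventional arrangements and validated altered ones, with matrices. If I borrow a matrix, I'll check whether simulated sequences selected with a looser, overlapping motif reproduce its enrichment. The evidence for altered halves is thin and comes from plant MYBs, so this fungus may have none. I'll confirm dimer binding by gel shift against a single-site probe.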